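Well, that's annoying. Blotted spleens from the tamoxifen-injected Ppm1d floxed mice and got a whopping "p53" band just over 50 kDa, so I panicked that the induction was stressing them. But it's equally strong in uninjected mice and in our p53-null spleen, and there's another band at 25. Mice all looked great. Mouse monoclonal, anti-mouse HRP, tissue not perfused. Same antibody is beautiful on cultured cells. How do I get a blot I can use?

That's almost certainly endogenous mouse IgG, with heavy chain at about 50 kDa and light chain at 25. Your anti-mouse secondary detects it in spleen, while cultured cells generally have none. It's no evidence of induction stress.

1. Switch to a rabbit antibody validated for mouse p53, such as CM5, with an anti-rabbit HRP cross-adsorbed against mouse IgG. Start around 1:1,000 overnight at 4 °C, with secondary at 1:5,000, on a fresh membrane.
2. To keep your monoclonal, use a light-chain-specific anti-mouse HRP, which leaves the 25 kDa band but clears the p53 region. TrueBlot with fully reduced, boiled samples or a directly HRP-conjugated primary also works.
3. Run a spare strip with secondary alone. Both bands should appear, confirming the diagnosis.
4. Load 30 to 50 µg alongside your null spleen and a positive control, such as doxorubicin-treated wild-type MEFs or spleen taken two to four hours after 5 Gy.

Don't bother perfusing, since spleen makes its own immunoglobulin. If background persists, preclear the lysate with protein G beads.

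Expect little or no p53 in unstressed spleen once the IgG is gone, even after Ppm1d deletion. The knockout is more likely to show as stronger or longer-lasting phospho-Ser18 p53 (human Ser15) and p21 after DNA damage.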